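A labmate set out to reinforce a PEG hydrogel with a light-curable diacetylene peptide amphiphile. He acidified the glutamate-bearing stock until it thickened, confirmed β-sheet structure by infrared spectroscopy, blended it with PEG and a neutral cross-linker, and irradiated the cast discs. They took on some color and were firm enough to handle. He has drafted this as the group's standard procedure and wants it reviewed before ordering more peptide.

The acidification step needs testing before this becomes standard. He chose it for assembly, but the reinforcement he wants depends on polymerization. Neutralizing carboxylates can strengthen the first while weakening the second, most likely by shifting the monomers away from their reactive orientation. Clear β-sheet bands can occur in peptides that barely react, and some color shows only that some polymer formed.

He should make fresh stock in water with no added salt, beginning at pH 7 and accepting that it will flow. Portions at about 5 mM and pH 5, 7 and 9 should be irradiated, with spectra collected between 30 seconds and one hour. The area under each spectrum from 400 to 700 nm is the basis for choosing, while a high 640 to 530 nm absorbance ratio signals ordered blue polymer. Neither gives absolute conversion. He should then narrow the pH range around the best sample. Since he is ordering peptide, versions with more and fewer charged residues are worth including, as one residue can change the signal twofold or more.

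Next he should remake the discs, starting with 50 mM amphiphile in 10% multiarm PEG and setting all ingredients to the selected pH beforehand. A cationic cross-linker, added last, is worth trying because it can make gels with these anionic fibers many times stiffer than a neutral one. The matrix should set before irradiation under mineral oil. Exposure should last until the slowest formulation's modulus levels off.

The procedure should require moduli at 0.1% strain and 1 Hz before and after curing, a nonpolymerizing control, and another measurement after soaking in the working medium, since saline can soften the discs severalfold. It should also state that the neutral starting point rests on little evidence and that the geometric explanation is unproven. Any change of sequence, salts or lamp calls for a new screen.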